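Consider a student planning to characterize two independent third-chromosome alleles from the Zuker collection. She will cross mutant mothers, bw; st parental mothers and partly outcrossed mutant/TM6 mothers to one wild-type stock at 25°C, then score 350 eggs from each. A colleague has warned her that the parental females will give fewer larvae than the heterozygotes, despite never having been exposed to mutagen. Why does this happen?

The parent hatches roughly half its eggs and the heterozygotes over four-fifths, so a mutant's deficit appears about 30 points smaller against the parent. In all likelihood, the parental eggs fail at or before the first mitotic cycle. They might be fertilized and then stall, or they might never be fertilized; a sperm tail marker helps distinguish the two.

Hatching alone cannot identify the right baseline. The student should therefore fix timed embryos, for instance after 50 and 90 minutes, stain with DAPI, and assign cycle ≈ 1 + log2(nuclei) through cycle 8, using peripheral nuclei thereafter. She should compare stages with all eggs, and again after removing from every genotype those that have not completed cycle 1. In this stock, removal eliminates the controls' staging difference and leaves later mutant delays detectable. It also sacrifices earlier mutant effects and does not measure how much hatching the mutation costs.

She should report both analyses and the fractions removed. If both alleles lag behind converged controls, a maternal effect is the likeliest reading, and she should proceed to transgenic rescue.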